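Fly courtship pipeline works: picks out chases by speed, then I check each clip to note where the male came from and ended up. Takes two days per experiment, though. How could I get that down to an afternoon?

Have the script report where the male came from and ended up, then watch only the doubtful clips. A speed threshold captures just the fast middle of a chase, but the positions you're noting should already be in the tracks on either side.

- Draw your locations as zones once per arena, using your current scoring categories.
- Merge fast segments separated by less than about 0.5 s, so each chase appears once.
- Extend each chase backwards and forwards until the male has been slow for about a second, starting with a cutoff of 2 mm/s and a limit of ten seconds. Record his zone at both ends.
- Flag events that hit that limit, have tracking gaps, end near a boundary or involve overlapping flies, where identities can swap.

Tune this on one experiment you've already scored and test it on another. Around 95% agreement on unflagged events is a reasonable target. After that, review the flagged events plus a random 5% of the rest. If a fifth need watching, two days becomes about three hours.

If identities swap too often, try retracking with FlyTracker or SLEAP. If the calls really need your judgement, generate pages of thumbnails showing each extended path, coloured by time, and score them with single keystrokes. That is much quicker than opening clips.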